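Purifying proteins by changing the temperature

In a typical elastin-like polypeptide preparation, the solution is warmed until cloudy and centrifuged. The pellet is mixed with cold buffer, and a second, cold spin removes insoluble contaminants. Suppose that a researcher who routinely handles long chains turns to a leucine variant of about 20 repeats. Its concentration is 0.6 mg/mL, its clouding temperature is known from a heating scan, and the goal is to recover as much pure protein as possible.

The warning sign is a short, hydrophobic chain above roughly 0.4 mg/mL. Unlike longer versions, it can remain aggregated far below its clouding temperature, so cold mixing may leave product to be discarded with the contaminants.

Warm it only briefly, spin promptly, and chill the pellet immediately, treating room temperature as warm. Before the cold spin, bath sonicate the suspension on ice, initially for 30 minutes. Because evidence from different laboratories is mixed, spin a small portion first and confirm on a gel that the product stays in the supernatant.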